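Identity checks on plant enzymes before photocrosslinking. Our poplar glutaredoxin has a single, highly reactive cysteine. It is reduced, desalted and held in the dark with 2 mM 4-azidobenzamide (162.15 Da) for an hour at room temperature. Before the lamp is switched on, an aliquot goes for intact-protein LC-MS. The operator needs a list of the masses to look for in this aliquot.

1. Calculate the mass of the reduced protein, M. Do not assume it will be the main peak, because a millimolar aryl azide can modify a reactive thiol within the hour without light, copper or alkyne.
2. Add M + 134.14 Da to the list. Thiol attack expels nitrogen and leaves a sulfenamide, so the shift is the azide mass minus 28.01 Da. Do not expect M + 162.15.
3. Add M − 32.06 Da for sulfur loss, and set the deconvolution range low enough to catch it. Keep it distinct from dehydroalanine, at M − 34.08.
4. Run one aliquot with solvent alone and another with the cysteine alkylated before the azide is added. Peaks that need both azide and thiol will be missing from each.
5. Reacquire with a gentler ion source. If sulfur loss shrinks as the adduct grows, the adduct is probably fragmenting and its peak understates the reaction.
6. Sample several times during the dark hold. The evidence comes from one unusually reactive cysteine and a different azide, so the yield here must be measured.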